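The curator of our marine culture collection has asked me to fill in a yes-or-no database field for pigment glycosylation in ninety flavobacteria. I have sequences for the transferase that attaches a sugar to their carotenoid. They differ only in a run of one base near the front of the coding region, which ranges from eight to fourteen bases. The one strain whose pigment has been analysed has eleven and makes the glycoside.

A two-choice field invites me to type yes for eight, eleven and fourteen, since all three translate to the end. Yet eight removes a residue from the proven enzyme and fourteen inserts one. An intact frame cannot tell me whether either protein works. Failure from one extra codon is known from just one enzyme, so I have no odds to offer.

Taking d as length minus eleven, I will enter yes for zero and no wherever d is not divisible by three. For plus or minus three, the field stays empty, with a separate note saying that the frame is intact and function is unresolved. Any summary will run from yes/90 to (yes + empty)/90.

Filling those gaps takes pigment analysis on several independent strains at each length, alongside the eleven-base strain and a frameshifted one. I must verify tract length in the extracted cultures and check that the carotenoid is there to be modified. Glycoside throughout earns a yes, and none throughout earns a no. Disagreement means checking other biosynthetic genes.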